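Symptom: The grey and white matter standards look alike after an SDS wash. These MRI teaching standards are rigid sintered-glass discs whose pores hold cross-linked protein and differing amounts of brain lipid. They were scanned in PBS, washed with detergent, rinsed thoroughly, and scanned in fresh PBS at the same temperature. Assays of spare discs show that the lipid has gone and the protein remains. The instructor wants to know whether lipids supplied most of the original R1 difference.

**Likely cause:** Lipid removal explains the change, and the straightforward reading is sound.

**What to rule out:** The same symptom can mislead in hydrogel-embedded brain, which may swell to roughly three times its volume during SDS clearing. Added water then suppresses the contrast from other constituents. That tissue should be shrunk in 47.5% 2,2′-thiodiethanol and imaged again before the loss is interpreted. Here the material sits within rigid glass pores, so the retained protein occupies the same disc volume throughout. There is no expansion to reverse, and a shrinking step would serve no purpose.

**Action:** Place a region well inside each disc and read its mean R1 on both dates. Confirm that the surrounding PBS has a consistent rate. Subtract the grey standard's value from the white standard's value to obtain C, then report 1 − C(after)/C(before) with its measurement uncertainty.

**Interpretation:** A value near one means that lipids supplied nearly all of the R1 contrast in these standards. The proportion in real brain tissue requires its own measurement.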